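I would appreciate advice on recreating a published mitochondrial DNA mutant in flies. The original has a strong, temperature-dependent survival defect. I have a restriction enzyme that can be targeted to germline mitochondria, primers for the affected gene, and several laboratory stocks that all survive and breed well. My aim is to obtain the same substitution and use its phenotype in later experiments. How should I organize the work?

Your most consequential decision is which stock supplies the mothers. A published phenotype can require a second mitochondrial variant that is harmless alone, so neither donor health nor sequencing the target gene establishes that you have rebuilt the mutant. CoI T300I, for example, is heat-lethal with CoIII leucine 109 but essentially normal with the more common proline.

1. Sequence the entire mtDNA coding region of your own stocks, drivers included, and compare it with the original mutant or its parent.
2. Use the original maternal lineage, or the closest match carrying any known required variant.
3. Keep that lineage on the female side of every cross and introduce transgenes through males. Later backcrosses to males cannot supply a missing mitochondrial variant.
4. Verify that the mutation and any required partner are homoplasmic.
5. Backcross the mutant and an unmutated donor control to one nuclear background.
6. Run a small survival test before scaling up.

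Nobody knows how common these dependencies are. If your mutant looks healthy, revisit its mtDNA differences from the original first, although nuclear modifiers remain possible.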